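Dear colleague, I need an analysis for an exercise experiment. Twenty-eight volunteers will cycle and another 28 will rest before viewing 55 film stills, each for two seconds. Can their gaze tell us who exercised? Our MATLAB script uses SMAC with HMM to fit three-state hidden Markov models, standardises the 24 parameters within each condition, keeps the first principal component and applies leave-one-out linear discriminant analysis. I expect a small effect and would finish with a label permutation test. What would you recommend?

Budget for ten complete rounds of model fitting. On two-second film-still recordings, your pipeline gives mean accuracies that differ by a few percentage points between random seeds, enough to change the significance of a small effect. A permutation test holds the fitted models fixed, so it cannot show this.

First, repair the standardisation. Doing it by condition uses the answers you are trying to predict. Estimate it from the pooled training volunteers in each fold, and do likewise for the component and classifier.

Next, commit to ten seeds and save 2,000 shuffles of the cycling and resting labels, assigned by volunteer. Under each seed, refit every model and cross-validate with the true labels and all the saved shuffles. For the p value, count shuffles scoring at least as well as the true labels, add one and divide by 2,001.

Then look at shuffled accuracy, which should be about 50%. If it is well above, inspect preprocessing, reduce the features and repeat. In your current pipeline, using all 24 parameters gives roughly 70% on shuffled labels. One component brings that to chance, at the cost of over half the variance.

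Finally, list every seed's mean accuracy, shuffled accuracy and p value. Add the median across stills, judged against its own shuffled distribution. Proceed if the verdicts agree and the spread is small compared with the margin above chance. Otherwise, examine stills that score far below chance.

*"Can I count on this to make the result stable? What if the seeds still disagree?"*

No. Refitting reveals instability without curing it. Scaling by condition may enlarge the swings, but their size once that leak is closed has not been established. Close it anyway, because valid cross-validation requires it. If significance still varies, do not pick the best run. Publish all ten and state that the evidence for an exercise effect is fragile.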